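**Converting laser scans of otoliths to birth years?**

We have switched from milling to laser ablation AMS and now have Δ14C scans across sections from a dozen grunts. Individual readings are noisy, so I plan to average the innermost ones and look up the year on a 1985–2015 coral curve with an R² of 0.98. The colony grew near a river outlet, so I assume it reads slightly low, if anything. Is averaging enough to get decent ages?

**Best answer**

Looking up years on a coral curve is customary, but it imports that colony's offset, which no averaging removes. A beautifully fitting coral can read above local fish despite river input. On the decline, that makes birth years late and ages too young, by roughly two years per 5‰.

Let otoliths tell you the sign. Run edges from archived local adults with recorded capture dates through the same instrument, and regress Δ14C on their formation midpoints. Compare slope and level with the coral, then read your cores against the otolith line.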